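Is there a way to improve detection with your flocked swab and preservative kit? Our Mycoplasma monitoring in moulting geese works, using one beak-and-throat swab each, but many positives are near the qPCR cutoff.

Yes, the biggest gain is probably to swab the cloaca. Healthy wild geese carry mycoplasmas mainly there, so throat swabs can miss most carriers. Gently insert the swab 1 to 2 cm and rotate it against the wall, and include an internal control because faeces can inhibit PCR. The difference may vary with species and season, so test both sites separately at first. If you're limited to one swab, use the cloaca for carriage, but keep the throat for respiratory disease.

You can also get more of each swab into the PCR. I don't know which kit you have, so check its instructions for minimum volume and extraction compatibility, but I'd try these in order:

- Concentrate the sample. Use about 1 ml of preservative if your tubes hold more, vortex with the swab in for 30 seconds, extract 400 µl rather than 200 with the reagents scaled up, and elute in 50 µl rather than 100. Those last two changes can gain up to two cycles. With a non-lysing medium, you can instead spin at about 15,000 g for 15 minutes and extract the pellet, but a lysing preservative leaves the DNA in the liquid.
- For throat samples, swab the choanal cleft deliberately. Rotate the swab there and over the back of the throat for five to ten seconds, avoiding food, since the beak itself adds little.
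- Use more template, such as 5 µl in a 20 to 25 µl reaction, provided the extracts aren't inhibitory.
- Keep tubes cool and shaded in the field, and freeze them within the preservative's stated holding time.

To check your current extracts, run six to eight weak positives neat and diluted 1:5. Dilution should delay the Cq by about 2.3 cycles or lose the signal, so an unchanged or earlier Cq points to inhibition and calls for a cleanup or a more tolerant master mix. Late or variable host DNA Cqs without inhibition point to swabbing or extraction. If both checks look good, the birds probably just carry little in the throat, even if they have plenty in the cloaca.

Repeat borderline samples in triplicate, require two positive wells with clean blanks, and sequence a few to exclude cross-reactions. Run the old and new methods together on 20 to 30 birds and report each site separately, so that better detection isn't mistaken for rising prevalence.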